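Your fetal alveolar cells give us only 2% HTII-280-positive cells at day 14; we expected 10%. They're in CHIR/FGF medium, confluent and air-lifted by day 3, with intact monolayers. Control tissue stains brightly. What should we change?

My first change would be to delay the airlift. Keep both chambers filled until day 14, then give them 7 to 14 days at air to mature, or seven days of each if time is short. Fetal type II cells keep accumulating after confluence and do so better submerged, though the best timing may vary with lot and medium. Your intact monolayers and bright control argue against poor health or a failed antibody.

If that isn't enough, these are the causes I'd consider, likeliest first.

1. The cells are still immature. From airlift, add 50 nM dexamethasone, 0.1 mM 8-bromo-cAMP and 0.1 mM IBMX (DCI) to the basal medium, feeding every two days for 7 to 10 days. Keep FGF7 at about 10 ng/mL. If you already use DCI, try withdrawing CHIR for four to five days and then restoring it at 3 µM, since continuous Wnt stimulation can limit maturation.

2. They are losing type II identity, which is common on flat inserts. Use the earliest passage, omit serum, coat with Matrigel and try a TGF-beta inhibitor such as 10 µM SB431542.

3. The stain is undercounting. HTII-280 is apical and can be weakened by detergent, so stain before permeabilizing, use an anti-mouse IgM secondary and take z-stacks through the surface.

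The quickest way to distinguish these is to stain a spare insert for NKX2-1, SOX9, pro-SP-C and LAMP3. Abundant SOX9 with little LAMP3 suggests immaturity, while large, flat cells losing pro-SP-C suggest drift. Strong LAMP3 would suggest you have more type II cells than HTII-280 reveals. Pro-SP-C alone overcounts them, since most immature fetal cells express it.

For the next run, compare airlift on days 3 and 14 in your current medium, with three inserts each per time point. If you have spares, add DCI and DCI plus SB431542 after the later lift. Fix at days 7, 14 and 21, and save some cells at seeding, so you can see whether the marker never rose or was lost. In future runs, lift when the submerged count levels off, since it can fall by day 21.

If none approaches 10%, mature the cells as organoids in Matrigel, sort for HTII-280 and seed those at high density for a shorter culture. If the starting cells already lack NKX2-1, send us the lot and passage numbers, because a different lot would be the better route.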